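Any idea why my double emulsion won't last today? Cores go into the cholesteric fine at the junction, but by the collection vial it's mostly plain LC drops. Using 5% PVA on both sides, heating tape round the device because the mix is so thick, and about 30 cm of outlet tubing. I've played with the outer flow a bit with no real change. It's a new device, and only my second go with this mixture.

My best bet is that the shells are breaking as they cool in the outlet tubing, especially if the tape takes the mixture above its clearing point. Look at the device exit, along the tubing and in the vial to see where the cores disappear.

1. If they vanish along the tubing, suspect cooling. With the usual 87 to 89% hydrolysed PVA, shells can burst within seconds of turning from isotropic to cholesteric. Measure the device temperature and run about 5 °C below clearing, slowing the flows if the mixture is too thick. Cut the tubing to 5 to 10 cm, insulate it, and collect under equally warm PVA solution, then let the vial cool slowly. If you must run above clearing, try at least 98% hydrolysed PVA on both sides, which can keep shells intact through the transition, though poorly aligned.

2. If they vanish at one spot, suspect the new device. A step or constriction at the outlet joint can squeeze cores out, so remake it. If LC clings to the collection capillary, clean the glass and make it hydrophilic again.

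3. If they burst throughout, the shells may be too thin or too large. Lower the inner flow by about a third to thicken them, and check that the PVA is your usual grade.

Try the lower temperature and short outlet first. If that fails, run a familiar mixture or 5CB through the device. Good shells would point to the new mixture or its heating, and more failures to the device or solutions.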